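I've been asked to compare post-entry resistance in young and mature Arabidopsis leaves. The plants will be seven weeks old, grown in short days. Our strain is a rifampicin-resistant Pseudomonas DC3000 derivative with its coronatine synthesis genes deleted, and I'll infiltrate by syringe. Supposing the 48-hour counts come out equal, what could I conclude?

I'd be measuring a defence with something alive, and a probe that interferes with its target can flatten a real difference. Wild-type DC3000 can do that, growing equally at both ages although young leaves support more of a coronatine-deficient mutant. Its coronatine probably suppresses salicylic acid defences. Reports are mixed, so anyone using the wild type should check.

That masking needs a strain that makes coronatine, though, and ours can't. I can read the counts in the ordinary way. I'll infiltrate at OD600 0.0002, confirm equal starting populations, and collect eight samples per age in each of three experiments. Then I'll calculate the young-minus-mature difference in log counts. If its confidence interval sits tightly around zero, I'll conclude that the two ages resist this strain about equally under our conditions.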